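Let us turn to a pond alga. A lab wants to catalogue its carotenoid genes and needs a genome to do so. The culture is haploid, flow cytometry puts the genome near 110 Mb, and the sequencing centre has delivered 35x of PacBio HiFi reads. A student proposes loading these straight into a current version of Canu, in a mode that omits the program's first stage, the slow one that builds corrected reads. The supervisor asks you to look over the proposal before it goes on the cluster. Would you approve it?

You should, and it is worth knowing why, because a very similar proposal goes badly wrong.

That other proposal starts with noisy PacBio reads, cleans them with CONSENT, and tells Canu to skip correction. On a genome of around a hundred megabases, NGA50 can fall by a factor of ten to thirty, and something like a third of the assembly can disappear. Miniasm may do well on those very reads, and a small test genome may reveal little trouble. The evidence is narrow and the mechanism is unsettled, but it is reason enough to give Canu noisy reads in their raw state.

Now look at what our centre delivered. These are HiFi reads. Each is a consensus of repeated passes around one molecule, typically more than 99 percent accurate. No outside corrector has been substituted for Canu's, and Canu's HiFi mode omits that stage by design. The student is using the program as intended.

So we do the ordinary thing. First, check read lengths and yield, and screen out leftover adapters. Second, run `canu -p alga -d alga_asm genomeSize=110m -pacbio-hifi reads.fastq.gz`. Third, set aside contigs from the organelles and from any bacteria living in the culture. Fourth, add up the remaining sequence, then add up just the contigs longer than 50 kb, and hold both sums against 110 Mb. Fifth, assess base accuracy and the recovery of conserved genes. If a suitable reference exists, measure NGA50 and misassemblies too. Otherwise report NG50, which tells you about length but nothing about whether the joins are right.

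Those are the checks any new assembly gets. Once it passes them, the student can start looking for carotenoid genes.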